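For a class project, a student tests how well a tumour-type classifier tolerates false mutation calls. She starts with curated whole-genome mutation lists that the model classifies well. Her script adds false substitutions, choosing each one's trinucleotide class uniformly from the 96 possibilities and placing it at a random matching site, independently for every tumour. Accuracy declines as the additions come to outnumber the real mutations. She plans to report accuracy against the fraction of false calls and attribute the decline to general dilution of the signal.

**Question 1. When would general dilution be a misleading explanation for such a decline?**

It can mislead when the false calls come from a real pipeline's unfiltered output. There, one context-specific error may recur across samples and cause most of the damage, so that removing it alone restores much of the accuracy.

**Question 2. Does she need to search for such an error here?**

No. She began with curated lists, and her script spreads its additions evenly over all classes, with new positions for each tumour. No class dominates the errors. Removing the additions in any one class would remove only about one percent of them. Her interpretation is right.

**Question 3. How should she finish the analysis?**

She should keep the model and tumours fixed, repeat each noise level with several random seeds, and plot mean accuracy and its spread against added calls divided by total calls. The untouched lists provide the baseline. Her caption should say that the curve measures tolerance of uniform random errors, since that is what she simulated.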